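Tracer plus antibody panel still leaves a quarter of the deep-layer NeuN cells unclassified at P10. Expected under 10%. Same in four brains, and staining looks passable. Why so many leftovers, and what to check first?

My best bet is that the leftovers are ordinary neurons my scheme misses, since the same gap in four brains suggests something systematic. In order of likelihood:

1. Interneurons. They make up roughly 15 to 20% of deep-layer neurons, so unless I've covered them, under 10% was optimistic. I'd use GABA or Gad1/Gad2 in situ, since parvalbumin is barely on at P10.
2. Untraced projection neurons. One injection misses cells projecting elsewhere, particularly ipsilateral cortex or striatum. Cortical injections reach only some callosal axons, and small internal capsule or peduncle injections can miss the earliest-born neurons, which aren't callosal either. Satb2, Ctip2 and Tbr1 together should catch most. Those early cells may be Tle4-positive, so I'd add that stain if leftovers cluster in layer 6.
3. Weak signal scored as negative. Passable staining can still lose low expressers or fade mid-section. Citrate retrieval, longer primary incubation and thresholds set against negative cells should help.
4. Counting boundaries. Including layer 4 or 6b could add cells the panel wasn't designed for.

First I'll map about 100 leftovers in the existing images, checking each raw channel. Faint signal or a bias toward the section's middle points to detection, a band to a missing subtype or boundary error, and an even scatter to interneurons. Then I'll stain spare sections for NeuN, GABA and all my projection markers pooled in one channel.

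If many remain negative, I'll run Slc17a7 and Gad1 in situ before injecting more animals, and report the remainder as unclassified rather than assign a class by exclusion.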